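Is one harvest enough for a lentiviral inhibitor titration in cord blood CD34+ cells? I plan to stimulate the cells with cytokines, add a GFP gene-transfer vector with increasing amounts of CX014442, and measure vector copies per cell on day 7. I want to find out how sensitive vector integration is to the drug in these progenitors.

Harvest on day 3 too, and divide day 7 copies by day 3 copies for vehicle and every dose. Use background-subtracted Alu-LTR qPCR normalized to CCR5.

In activated primary T cells with a single-round HIV reporter, untreated copies drop sharply over those days but hold with CX014442 above its IC50, so waiting makes the drug look weaker. That isn't established for CD34+ cells.

If your ratios match and signals exceed background, one late harvest will do. If they vary with dose, show both curves and use day 3 as a tentative measure of integration.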